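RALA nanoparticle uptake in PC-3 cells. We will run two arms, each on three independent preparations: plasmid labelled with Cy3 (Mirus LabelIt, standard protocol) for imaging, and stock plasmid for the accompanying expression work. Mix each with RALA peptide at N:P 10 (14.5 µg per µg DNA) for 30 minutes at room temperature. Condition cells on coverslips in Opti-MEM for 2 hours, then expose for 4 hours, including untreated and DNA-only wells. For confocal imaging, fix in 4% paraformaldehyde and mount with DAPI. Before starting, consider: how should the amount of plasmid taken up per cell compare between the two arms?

Only the imaging plasmid carries covalently attached Cy3, which could alter uptake if it changed how RALA condenses the DNA. Standard labelling adds roughly one dye per 20 to 60 base pairs, however, so only about 1 to 2% of nucleotides are modified and the phosphate backbone remains available for binding. That is a small perturbation beside the tenfold charge excess at N:P 10. Both plasmids should form cationic particles of similar size and surface charge, and these properties largely govern entry. With the same DNA dose and four-hour exposure, plasmid uptake per cell should be about the same in both arms, within the variation between preparations.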